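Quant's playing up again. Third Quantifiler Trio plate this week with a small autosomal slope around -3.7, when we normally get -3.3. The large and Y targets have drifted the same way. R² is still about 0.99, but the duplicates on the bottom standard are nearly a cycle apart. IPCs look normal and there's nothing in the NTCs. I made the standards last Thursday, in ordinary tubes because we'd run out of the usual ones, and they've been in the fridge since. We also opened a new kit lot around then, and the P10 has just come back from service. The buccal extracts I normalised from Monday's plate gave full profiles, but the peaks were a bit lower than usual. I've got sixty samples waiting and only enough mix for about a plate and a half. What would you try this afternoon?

Make fresh standards in low-bind tubes, borrowed if necessary. DNA sticking to ordinary tubes would explain the steep slopes and scattered bottom duplicates, and would inflate your quants, hence Monday's low peaks.

Avoiding the P10, mix 20 µL of stock with 20 µL of dilution buffer, then make four serial dilutions of 20 into 180. Run old and new curves in duplicate with two NTCs (22 wells), loading with another trusted pipette.

If only the fresh curve returns to about -3.3, run your sixty with those standards (72 wells). If both recover, suspect the P10 and check it by weighing. If neither does, suspect the lot, try another lot's DNA standard and call Thermo Fisher before spending more mix.

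Treat this week's quants as overestimates, and repeat any critical ones.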